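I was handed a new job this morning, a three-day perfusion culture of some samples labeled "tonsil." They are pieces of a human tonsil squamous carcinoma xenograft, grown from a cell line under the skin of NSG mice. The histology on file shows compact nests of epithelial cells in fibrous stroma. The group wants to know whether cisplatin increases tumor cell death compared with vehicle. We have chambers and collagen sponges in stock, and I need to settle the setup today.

Most people would start with the ordinary collagen sponge sandwich, and I should check whether anything argues against it. It does fail with intact tonsil or lymph node. Their lymphocytes wash into the medium, probably because they are loosely held, and viability falls. For those tissues I would embed in 0.5% agarose, which still allows a few circulating CAR T cells to arrive and deplete B cells within about two days.

But my material is a carcinoma grown in mice that lack mature lymphocytes. Despite the label, it isn't lymphoid tissue. The cells I am measuring are joined to one another and surrounded by stroma, so there is no loose lymphocyte population to retain. Nor do I have grounds to think agarose is better for this tumor.

I'll use the sponges as usual. I will cut similar pieces, keep some as a fresh baseline, and divide the rest from each tumor between cisplatin and vehicle chambers. On day three, I'll section them and compare tumor cell death within each matched pair.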